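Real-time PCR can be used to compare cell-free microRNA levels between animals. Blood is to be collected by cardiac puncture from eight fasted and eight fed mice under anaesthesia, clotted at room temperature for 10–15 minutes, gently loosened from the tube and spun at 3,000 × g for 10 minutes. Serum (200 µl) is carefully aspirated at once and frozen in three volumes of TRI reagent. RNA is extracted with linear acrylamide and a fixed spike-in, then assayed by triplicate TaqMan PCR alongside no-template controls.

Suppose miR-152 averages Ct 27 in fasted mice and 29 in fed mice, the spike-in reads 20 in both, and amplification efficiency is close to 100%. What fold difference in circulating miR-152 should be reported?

The spike-in reads 20 in both groups, so recovery and amplification are comparable. The normalised values are ΔCt = 27 − 20 = 7 for fasted mice and 29 − 20 = 9 for fed mice, giving ΔΔCt = −2.

White blood cells also contain microRNAs, so could they be supplying the signal? To create this difference, they would have to contribute about three quarters of the miR-152 in fasted serum while adding little to fed serum. Brief clotting and gentle handling cause little lysis, the spin sediments intact cells with the clot, and the serum is removed carefully before TRI reagent is added. Both groups are also handled alike, and any small shared background would slightly shrink the ratio. Cellular carryover is therefore an implausible explanation for the gap.

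At close to 100% efficiency, each cycle represents a doubling, and the lower Ct indicates more template. The ratio is 2² = 4, so circulating miR-152 should be reported as about fourfold higher in fasted mice than in fed mice.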